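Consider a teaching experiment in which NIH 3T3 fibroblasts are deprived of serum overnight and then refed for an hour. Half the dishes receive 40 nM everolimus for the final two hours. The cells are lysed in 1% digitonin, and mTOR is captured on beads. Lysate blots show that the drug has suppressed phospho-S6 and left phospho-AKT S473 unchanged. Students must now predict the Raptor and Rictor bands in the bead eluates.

Predict that both bands will be weaker than in vehicle. Brief everolimus treatment is selective for mTORC1 in signaling, but that selectivity need not extend to a pull-down. Phospho-AKT reflects kinase activity, phosphatases and feedback, whereas the Rictor band reflects binding that survives extraction. Divide each partner by precipitated mTOR, then by the corresponding vehicle ratio, and expect values below one. Such values show reduced recoverable association without proving that complexes separated in living cells. The evidence comes from a narrow range of conditions, so retest in other cells or detergents.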